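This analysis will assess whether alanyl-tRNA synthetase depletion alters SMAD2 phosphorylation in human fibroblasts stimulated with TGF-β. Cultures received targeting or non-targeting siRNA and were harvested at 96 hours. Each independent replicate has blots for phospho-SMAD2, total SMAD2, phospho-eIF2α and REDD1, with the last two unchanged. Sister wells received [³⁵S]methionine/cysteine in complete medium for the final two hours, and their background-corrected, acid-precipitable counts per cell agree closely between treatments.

Prolonged synthetase knockdown can severely reduce translation without disturbing phospho-eIF2α or REDD1, and such a deficit would call for inhibitor controls of equal depth and duration. Here, incorporation was measured for this target at harvest and was preserved, so there is no deficit to match.

We will therefore use the standard comparison. We will calculate phosphorylated over total SMAD2, compare log ratios paired by replicate, and report the fold change with its confidence interval and both underlying signals. Any difference will be described as occurring without a detectable fall in global protein synthesis.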